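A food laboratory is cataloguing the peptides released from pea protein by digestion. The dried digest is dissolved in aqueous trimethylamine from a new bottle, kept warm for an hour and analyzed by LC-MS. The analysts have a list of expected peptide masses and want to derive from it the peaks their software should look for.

A spectrum records whatever peptides have become during preparation. Trimethylamine, even when new or distilled, can carry formaldehyde, which condenses with free N-termini. Adding CH₂O (30.011 Da) and losing water (18.011 Da) leaves +12.000 Da. The same arithmetic gives +26.016 for triethylamine and +40.031 for tripropylamine. The expected list is therefore incomplete: beside each m/z, also search m/z + 12.000/z, where z is the charge. Yield cannot be derived, so measure it. Since the reaction needs free aldehyde, suppress it by mixing in n-propylamine at 7–9 mol% of the trimethylamine, 20 minutes before adding peptide, at room temperature.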